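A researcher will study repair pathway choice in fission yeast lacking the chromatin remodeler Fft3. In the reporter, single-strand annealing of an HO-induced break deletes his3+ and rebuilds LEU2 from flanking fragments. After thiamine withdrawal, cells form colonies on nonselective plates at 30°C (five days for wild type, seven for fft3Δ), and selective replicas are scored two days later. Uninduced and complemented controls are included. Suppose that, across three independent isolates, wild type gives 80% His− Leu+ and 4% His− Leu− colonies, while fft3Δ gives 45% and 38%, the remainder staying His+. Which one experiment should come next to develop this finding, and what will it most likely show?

First add the classes. His− colonies total 84% in wild type and 83% in fft3Δ, so marker loss is essentially unchanged, and the whole difference lies in whether those colonies grow without leucine. Weaker HO induction cannot readily explain this, because it should leave more colonies His+. An unrelated mutation is also unlikely given three independent isolates, and complementation addresses it.

The tempting interpretation is a switch in repair pathway. Fft3 belongs to a family of remodelers that assist resection, so its loss could reduce annealing and favor end joining. However, simple end joining would usually make small changes near the break, while failed repair would often kill the cell. Deletions that destroy his3+ without rebuilding LEU2 are possible, but they would have to replace the missing annealing products almost exactly.

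Now consider the interval between repair and scoring. The assay treats a rebuilt LEU2 gene as one that stays expressed through a week of nonselective growth and then supports visible growth within two days. Fft3 helps maintain chromatin boundaries and nucleosome organization, so a repaired locus could become repressed as mutant colonies expand. The mutant also grows more slowly, needing seven days instead of five, yet its replicas get no extra time. Since budding yeast LEU2 can complement weakly at single copy, even modest repression could turn a correct product into an apparent Leu− colony. Uninduced controls have no rebuilt gene to test this, and complementation would rescue expression and repair defects alike.

The next experiment should therefore be to amplify and sequence the repaired locus from a few dozen fft3Δ His− Leu− colonies, with Leu+ colonies and the uncut parent as references. Most will probably contain an intact, correctly annealed LEU2, indicating poor marker expression or delayed growth instead of altered pathway choice. That outcome is more likely than not, although these counts alone cannot establish whether silencing or slow growth is responsible.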